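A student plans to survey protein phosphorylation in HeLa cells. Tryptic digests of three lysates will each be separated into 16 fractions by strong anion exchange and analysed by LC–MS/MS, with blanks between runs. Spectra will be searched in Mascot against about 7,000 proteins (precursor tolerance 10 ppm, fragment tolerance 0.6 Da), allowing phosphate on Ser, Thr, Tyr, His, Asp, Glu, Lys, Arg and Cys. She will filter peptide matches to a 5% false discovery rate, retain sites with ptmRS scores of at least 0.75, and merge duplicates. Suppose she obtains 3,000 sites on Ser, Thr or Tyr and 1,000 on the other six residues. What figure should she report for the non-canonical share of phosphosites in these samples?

The arithmetic gives 25%, but consider how many of those 1,000 sites errors could supply. Her 5% filter controls peptide identification, not phosphate placement. It allows roughly 200 false entries among 4,000, and probably more after merging, because correct sites recur while errors scatter.

Mislocalisation is likely the larger problem. With nine eligible residues, candidates often sit side by side, distinguished by one or two fragments. At 0.6 Da, chance matches and phosphate loss can decide the placement, so a ptmRS score of 0.75 is not a calibrated guarantee. The six extra residues make up roughly 28% of protein sequence, against 16% for Ser, Thr and Tyr, so they could collect over half the errors. If roughly 15–30% of all sites are wrong, that supplies about 400–800 spurious non-canonical sites, comparable to her whole signal.

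She should therefore not report 25% as the share in these samples. The true share among detected sites is probably much lower, and these counts cannot determine it. Have her search again with an impossible acceptor such as alanine, scale its hits by residue frequency to estimate false sites for each residue, and repeat at stricter cut-offs. She can then report a corrected share, calling the 1,000 unvalidated assignments until then.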